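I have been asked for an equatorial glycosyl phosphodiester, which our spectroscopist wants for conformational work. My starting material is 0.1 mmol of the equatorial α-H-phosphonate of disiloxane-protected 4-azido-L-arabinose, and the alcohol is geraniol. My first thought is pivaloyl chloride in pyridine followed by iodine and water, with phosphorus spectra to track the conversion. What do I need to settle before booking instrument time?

The solvent matters most. The axial β-anomer of this very sugar, coupled to octanol in pyridine and then oxidised, can give a large amount of N-glycosyl pyridinium salt. Whether my equatorial anomer also picks up pyridine is an open question, and my phosphorus spectra could not answer it, since that cation has no phosphorus. Staying with pyridine would mean checking by ¹H NMR or mass spectrometry.

Both anomers do give geranyl diesters in 2,6-lutidine, where the methyl groups make the nitrogen a much poorer nucleophile. I can expect 30–40%, though I cannot call that an improvement on pyridine.

For my quantity I need 0.5 mmol of geraniol, 0.25 mmol of pivaloyl chloride and about 1 mL of dry lutidine. I will leave these at room temperature and follow the coupling by ³¹P NMR, where pivaloyl-bearing by-products will also appear. Oxidation takes 0.15 mmol of iodine in 50:1 lutidine/water, at 0 °C for one hour.

Coupling takes a day and occasionally two, so I am ordering lutidine for both stages and booking the spectrometer on consecutive days.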